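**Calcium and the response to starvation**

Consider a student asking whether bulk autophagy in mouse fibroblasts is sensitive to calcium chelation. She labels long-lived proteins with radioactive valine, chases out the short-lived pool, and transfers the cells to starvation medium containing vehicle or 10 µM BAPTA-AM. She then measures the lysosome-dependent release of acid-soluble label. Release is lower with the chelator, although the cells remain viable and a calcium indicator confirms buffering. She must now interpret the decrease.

The direct interpretation is appropriate: BAPTA-AM reduced starvation-induced autophagic degradation under these conditions.

This concentration causes interpretive trouble when the claim concerns one particular cargo. Mitochondria, for example, may persist simply because the chelator has slowed autophagy as a whole, so a mitophagy experiment needs a dose that spares the common pathway. Here the common pathway is the subject of the question. Its inhibition is the finding, and searching for a dose that left it unchanged would remove the very effect under study.

The student should therefore keep her dose and proceed normally. For each well, she divides acid-soluble radioactivity by total radioactivity to obtain the fraction degraded. She subtracts the corresponding fraction in lysosome-inhibited wells, then compares chelator with vehicle across independent cultures. The viability and buffering controls should accompany the result.

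As with any drug experiment, sensitivity to the compound does not exclude an off-target action, and a later claim about a particular calcium source would need genetic support. Her present question is answered by the comparison she has made.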